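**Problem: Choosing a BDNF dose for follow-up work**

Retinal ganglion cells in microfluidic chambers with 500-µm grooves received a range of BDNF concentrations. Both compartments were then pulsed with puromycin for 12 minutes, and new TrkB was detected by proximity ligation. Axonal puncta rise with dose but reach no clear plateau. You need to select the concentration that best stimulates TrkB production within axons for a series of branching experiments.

**Possible cause:** The curve may combine axonal synthesis with delivery from cell bodies. Crossing these grooves during the pulse requires only about 0.7 µm/s, so increased somatic production or fast transport could raise the counts. Global translation inhibition cannot separate these explanations.

**Remedy:** Rebuild the curve with puromycin confined to axons (A), rejecting chambers whose cell bodies become labelled. At each dose, also pulse only the somatic side of sister chambers, verify somatic labelling, and record axonal signal (S). Obtain background (B) by inhibiting axonal translation before axonal labelling.

Hold the puromycin side at lower volume, keep timing constant and fix without delay. Score puncta per tubulin-positive area at equal distances in independent cultures. Confirm specificity with about a day of axon-only TrkB siRNA.

**Decision:** Choose the dose from the rise in A − B over vehicle. Leave S unsubtracted, because cell bodies contribute no label to A. If (S − B)/(A − B) is high, test a shorter pulse. Crossover has not been widely characterised, so no standard factor can rescue the original curve.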